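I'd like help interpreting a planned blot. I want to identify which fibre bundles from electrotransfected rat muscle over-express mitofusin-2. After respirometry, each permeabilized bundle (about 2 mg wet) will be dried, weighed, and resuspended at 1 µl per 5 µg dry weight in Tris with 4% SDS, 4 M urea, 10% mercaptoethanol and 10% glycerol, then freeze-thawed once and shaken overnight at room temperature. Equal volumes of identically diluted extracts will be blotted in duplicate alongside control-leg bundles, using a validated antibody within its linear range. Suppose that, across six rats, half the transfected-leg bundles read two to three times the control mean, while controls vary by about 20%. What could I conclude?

My first question is whether dried bundles will give up their protein evenly. A 2 mg wet bundle should dry to roughly 0.4 mg, so it receives about 80 µl of buffer. That contains about 3 mg of SDS, several times what is needed to saturate the protein. With urea, reductant and overnight shaking, I'd expect thin, permeabilized fibres to extract well. Scaling the volume to dry weight also keeps conditions the same for every bundle.

To create the result, extraction would have to be two to three times better in certain bundles, and only in transfected legs. The controls undergo the same drying, weighing and extraction yet vary by only about 20%, so that explanation is unconvincing.

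Could the high bundles simply be richer in mitochondria? Fibre type does affect mitofusin-2 content, but provided I sample the same region in both legs, the control spread already captures that variation. A two- to threefold signal lies far outside it, while a mixture of high and ordinary bundles is just what I'd expect from patchy electrotransfection.

I would conclude that about half the sampled transfected-leg bundles over-express mitofusin-2, at roughly two to three times control per unit dry weight, and that the blot can identify them for comparison with their respiration. Each value is a bundle average, so individual fibres may express more. The remaining bundles, if within the control range, have little or no detectable over-expression.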